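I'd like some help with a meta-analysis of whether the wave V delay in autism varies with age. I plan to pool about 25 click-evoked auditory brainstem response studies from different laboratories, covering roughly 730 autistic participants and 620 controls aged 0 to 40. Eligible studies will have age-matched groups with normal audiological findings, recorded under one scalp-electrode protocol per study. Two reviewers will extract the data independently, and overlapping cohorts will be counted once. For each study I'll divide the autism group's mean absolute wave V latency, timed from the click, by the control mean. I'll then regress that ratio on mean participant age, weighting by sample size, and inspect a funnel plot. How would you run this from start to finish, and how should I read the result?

Consider what a participant experiences: settling, perhaps falling asleep or being sedated, then hearing thousands of clicks. Wave V changes little with sleep or routine sedation, so the brainstem remains in the state you want to measure.

Each click also crosses the tubing, middle ear and cochlea, which could add delays unrelated to the brainstem. However, normal audiology limits hearing differences, and both groups share electrodes and maturational stage. A shared delay only dilutes the ratio: 0.9 ms of tubing turns a 3% prolongation into roughly 2.6%. A spurious trend would need autism-specific peripheral delays of tenths of a millisecond that vary with age, which is unlikely after screening.

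Your plan is sound. Register it, search, and extract means, SDs, sample sizes, ages and recording settings. Run your weighted regression, checking it against a random-effects meta-regression of log ratios and leave-one-out fits. Draw the funnel plot from residuals, since a real age effect can create asymmetry.

A ratio of 1.03 means 3% longer latency, roughly 0.17 ms. A negative slope with a confidence interval excluding zero means prolongation is greater in younger cohorts, while a narrow interval around zero suggests little age dependence. This describes cohorts, so it cannot show that individuals outgrow the delay.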